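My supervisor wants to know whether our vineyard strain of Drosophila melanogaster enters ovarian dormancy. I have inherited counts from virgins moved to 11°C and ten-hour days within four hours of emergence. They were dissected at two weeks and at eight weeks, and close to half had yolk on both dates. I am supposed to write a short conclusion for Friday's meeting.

Writing that half these flies never arrest could be wrong, because our dates straddle the likely low point. I would expect roughly half with yolk at 1–2 weeks, the fewest near three, and half again by 6–9 weeks despite constant cold. Two matching counts can hide a temporary deep arrest. That timing is only a provisional guide for our strain, so I will rerun weeks 0, 1, 2, 3, 4, 6 and 9, with four vials of ten each, counting females with any chamber at stage 8 or beyond. On Friday I will call the question open.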